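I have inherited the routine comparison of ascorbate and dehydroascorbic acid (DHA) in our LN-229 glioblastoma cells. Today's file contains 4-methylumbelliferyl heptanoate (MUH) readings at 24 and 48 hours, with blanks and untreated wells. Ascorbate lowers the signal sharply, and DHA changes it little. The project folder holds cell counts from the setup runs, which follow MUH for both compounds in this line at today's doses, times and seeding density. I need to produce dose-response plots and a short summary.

Most people would start by subtracting the blanks and plotting fluorescence as a percentage of the untreated wells. I only need to consider whether that percentage represents cell number here.

It stops doing so when treatment changes esterase activity per cell. With DHA in glioblastoma cultures, MUH can stay level despite a real shortfall of cells, so an unchecked flat curve would call for a protein stain and counts. However, our counts already follow MUH for DHA itself, in this line and under these conditions. Agreement for ascorbate alone would have left the question open, but both compounds are covered. The ordinary analysis is appropriate, and I do not need another assay.

I will calculate 100 × (treated − blank) / (untreated − blank), using each plate's own controls, and plot the means and replicate spread against dose. The two time points will get separate panels. My summary will say that ascorbate strongly reduced viability, while DHA had little effect over the tested range, and it will point to the existing counts.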